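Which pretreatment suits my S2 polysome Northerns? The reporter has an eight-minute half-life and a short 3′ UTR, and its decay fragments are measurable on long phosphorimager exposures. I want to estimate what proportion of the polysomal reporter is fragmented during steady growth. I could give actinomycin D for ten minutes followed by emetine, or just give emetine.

Whenever a precursor is made nonstop, its short-lived products form only a sliver of the total. For mRNA, that can hide ribosome-bound decay altogether, so people trying to demonstrate it pause transcription for about one half-life before emetine, raising the fragments' share.

That imbalance is an obstacle only when it conceals what you want to know. You can already measure your fragments, and their share under ongoing transcription is the very quantity you're after. Newly made transcripts belong in your denominator, and a shutoff would inflate the answer.

Use emetine alone, at 100 µg/mL for ten minutes, and fractionate as usual. Quantify shortened and full-length species across the polysome fractions with the same 3′ probe, keeping both within the imager's linear range, and report fragments as a proportion of their sum, checking the estimate against a briefer emetine treatment because arresting ribosomes may itself shift the ratio.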